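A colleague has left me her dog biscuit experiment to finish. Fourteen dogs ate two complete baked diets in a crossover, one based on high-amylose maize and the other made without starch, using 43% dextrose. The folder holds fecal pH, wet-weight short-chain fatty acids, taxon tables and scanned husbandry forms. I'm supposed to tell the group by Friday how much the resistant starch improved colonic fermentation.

With only two diets, everything rests on whether the dogs tolerated the dextrose. At that level it can cause diarrhea, presumably by holding water in the intestine. If I simply subtract one diet from the other, I could credit the maize for high pH, scarce fatty acids and disrupted flora in unwell controls.

The husbandry forms come first, then. Results elsewhere are inconsistent, so I can't assume either answer. I'll extract stool scores, appetite and weight change by diet, and look for fecal dry matter. I want scores around 3.5–4 on the scale running from liquid (1) to hard (5). I'll also divide wet concentrations by the dry matter fraction, though that only deals with dilution.

Normal stools would let me proceed with the paired analysis. Diarrhea on dextrose would leave no tolerated comparator, and Friday's answer would be that the resistant starch effect cannot be determined. Blank forms would mean reporting diarrhea as a likely, unverified explanation.

For a repeat, I'd pilot a pregelatinized starch control and feed several assayed resistant starch levels.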